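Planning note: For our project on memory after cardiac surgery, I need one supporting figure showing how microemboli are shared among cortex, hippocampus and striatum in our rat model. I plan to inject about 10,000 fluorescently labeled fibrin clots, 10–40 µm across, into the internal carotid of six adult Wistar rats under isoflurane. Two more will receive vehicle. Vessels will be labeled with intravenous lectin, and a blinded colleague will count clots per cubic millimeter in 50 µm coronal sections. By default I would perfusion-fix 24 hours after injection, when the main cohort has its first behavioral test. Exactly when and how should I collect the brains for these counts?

Counting emboli in brains collected a day later works well for plastic microspheres, because they stay intact and mostly remain where they lodge. Your particles are fibrin. Rat cerebral endothelium releases tissue plasminogen activator, and clots of 10–40 µm have a large surface relative to their volume. Many can dissolve, fragment or move downstream within hours. The exact rate depends on your preparation, but I would expect substantial loss by 24 hours.

Uniform loss would leave the regional proportions intact, but you cannot assume it. Cortex, hippocampus and striatum differ in vascular geometry and collateral flow, and smaller clots are likely to clear first. A late count would therefore mix delivery with clearance, while residual dye or fragments could be scored as additional clots. Vehicle animals and blinding cannot correct that. Matching the behavioral test offers little benefit either, because a clot that has since cleared may already have injured tissue.

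The other concerns are smaller. Lodging occurs essentially on first passage, so you need not wait long. Ten thousand clots should give usable counts with systematic sampling through each region, and six animals is reasonable for a descriptive figure. Clots split between sections are handled by ordinary stereological counting. Collection technique does matter, however, since pressurized perfusion could displace freshly lodged clots, and lectin given after embolization may not reach blocked vessels.

I would give the lectin about five minutes before the clots, inject exactly as in the main cohort, and decapitate under the same isoflurane anesthetic five minutes after the injection ends. Keep that interval fixed for all eight rats. Skip transcardial perfusion, remove the brain promptly, and immerse 3–4 mm coronal slabs in cold 4% paraformaldehyde for about 24 hours, protected from light, before cryoprotecting and cutting at 50 µm. Present the figure as the initial distribution of emboli. Waiting until 24 hours would probably undercount them and could distort the regional comparison you want to show.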